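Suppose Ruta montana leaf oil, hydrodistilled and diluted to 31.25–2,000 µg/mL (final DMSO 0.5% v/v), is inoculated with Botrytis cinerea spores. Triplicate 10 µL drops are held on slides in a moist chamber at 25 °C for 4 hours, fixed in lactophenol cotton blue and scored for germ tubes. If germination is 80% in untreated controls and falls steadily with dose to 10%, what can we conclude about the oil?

Let's start with what we actually count: spores that have pushed out a visible germ tube by four hours. Anything that kills a spore, holds it dormant or simply slows it will lower that number.

Besides oil, our drops contain DMSO, which the untreated controls lack. So imagine the oil were inert. With DMSO at 0.5% throughout, we would see about the same germination at every dose, perhaps slightly below the control. We instead see a steady fall to 10%, and a constant amount of solvent cannot produce that slope. Substantial inhibition of fungi also generally takes DMSO at a few percent. A solvent-only drop would refine our baseline, but is very unlikely to change the reading.

Now let's look at the clock. Four hours is early, but the controls have reached 80%, so we have plenty of germination against which to see inhibition. What the timing limits is the meaning of an ungerminated spore. Once we fix the slide, a dead spore and one that would have germinated at eight hours get the same score.

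We can therefore conclude that the oil inhibits B. cinerea spore germination in vitro in a dose-dependent way, by about 88% relative to untreated controls at 2,000 µg/mL after four hours. If we wanted to go further and call it sporicidal, we would wash the treated spores and see whether they recover on fresh medium.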